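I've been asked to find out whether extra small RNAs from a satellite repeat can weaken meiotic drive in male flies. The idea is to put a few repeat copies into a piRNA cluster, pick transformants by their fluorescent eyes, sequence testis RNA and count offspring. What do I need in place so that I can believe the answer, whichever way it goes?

Ordinarily I'd keep the marker and trust the crosses once sequencing showed overexpression, but that can give a false negative. With Responder in cluster 38C1, 3xP3-DsRed masks the weakening of SD-Mad drive even while the small RNAs are elevated. That makes removal my starting point. I need flanking loxP sites, a Cre cross, and PCR showing the marker gone and the repeats intact. Kipferl loss can back me up only if replicated sequencing shows it raises these small RNAs in my genotype's testes. I'll retest excised beside marked flies before interpreting any null.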